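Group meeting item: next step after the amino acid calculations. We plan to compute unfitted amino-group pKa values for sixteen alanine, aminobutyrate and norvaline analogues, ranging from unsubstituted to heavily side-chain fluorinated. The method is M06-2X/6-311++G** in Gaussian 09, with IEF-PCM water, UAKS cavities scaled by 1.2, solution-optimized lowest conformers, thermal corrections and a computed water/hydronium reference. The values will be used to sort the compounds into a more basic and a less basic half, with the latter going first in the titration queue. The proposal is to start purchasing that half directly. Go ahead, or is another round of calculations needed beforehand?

The decision needs only a rough ordering of sixteen related compounds. Unfitted continuum pKa values can be wrong by several units, especially with a computed water/hydronium reference, because hydronium solvation is poorly described. That reference error is identical for every compound, however, and cannot move any of them across the median.

The cavity choice matters next. Scaled UAKS cavities affect ammonium solvation and may shift or stretch the calculated scale. Every compound has the same primary amino group on a similar backbone, so much of that error should be shared, and stretching alone preserves the order. Using only the lowest conformer adds compound specific error, probably of some tenths of a unit. Continuum water also handles the balance between zwitterionic and neutral forms imperfectly, which could disturb close neighbours, but fluorination weakens the amine's basicity whichever state the carboxyl group is in.

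Against these errors stands a large chemical signal. The unsubstituted amino acids have amino pKa values a little below ten, while a trifluoromethyl group attached to the alpha carbon lowers the value by roughly four units. The effect grows with fluorine count and fades with distance, and this functional and basis should capture that inductive trend. The clearly weak and clearly strong bases should therefore land in the correct halves. A few compounds near the boundary may swap, but the consequence is only a changed position in a queue, and titration will supply the real values.

Purchasing can go ahead without another round of calculations. The split is very likely to be good enough for scheduling, even if the absolute pKa values prove substantially wrong.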